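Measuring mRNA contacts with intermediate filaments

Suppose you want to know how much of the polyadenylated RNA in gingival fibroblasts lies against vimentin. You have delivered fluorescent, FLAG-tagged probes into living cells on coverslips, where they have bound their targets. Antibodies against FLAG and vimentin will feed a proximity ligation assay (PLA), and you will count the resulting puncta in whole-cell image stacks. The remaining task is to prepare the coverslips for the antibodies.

Hybridization is already finished, so let the protein decide the fixative. Paraformaldehyde (PFA), the habitual choice for RNA work, can undercount contacts with vimentin, even in a cytoskeletal buffer such as BRB80. Methanol followed by acetone gives more PLA signal without detectable loss of probe fluorescence.

Allow 15 minutes of recovery in growth medium after delivery. Fix in methanol for 10 minutes and permeabilize in acetone for 2 minutes, conventionally using undiluted solvents at −20 °C. Wash three times in PBS. Titrate the antibodies, starting two- to twentyfold more dilute than for immunofluorescence. Report puncta divided by probe volume, along with the percentage of probe volume overlapping PLA signal.

The evidence for methanol's advantage is narrow, so measure it in your cells. Judge by PLA itself, because filaments can stain equally well either way. Compare about 30 cells per fixative, and repeat. Under each fixative, untagged probes should give about 0.2% overlap or less, and pretreatment with 6 mM acrylamide for 4 hours should nearly abolish signal. Keep whichever gives the most specific signal while preserving probe volume and filaments.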